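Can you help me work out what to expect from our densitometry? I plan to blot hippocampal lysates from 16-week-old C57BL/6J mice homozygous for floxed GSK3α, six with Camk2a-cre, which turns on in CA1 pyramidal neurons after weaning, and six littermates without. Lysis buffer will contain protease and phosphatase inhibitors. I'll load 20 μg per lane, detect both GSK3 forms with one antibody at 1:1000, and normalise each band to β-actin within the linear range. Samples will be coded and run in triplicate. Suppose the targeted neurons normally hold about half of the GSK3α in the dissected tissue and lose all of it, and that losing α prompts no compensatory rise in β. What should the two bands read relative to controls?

I think of the lysate as two pools of GSK3α. The targeted neurons supply half and lose all of it, while glia, interneurons and other untargeted cells supply the rest and keep theirs. That leaves half the original amount. By 16 weeks, Cre has had ample time to act and the existing protein to turn over, so complete loss in those neurons is a reasonable assumption.

I do wonder whether Cre itself could shift GSK3 levels, since only the knockouts carry it. High Cre expression can stress cells, and floxed littermates don't control for that. But Cre is expressed in the very neurons that will have no α left, so it could alter the remaining α only indirectly. Moving the result from 50% to 40% or 60% would take a 20% change across all the untargeted cells. Likewise, if the targeted neurons hold roughly half the β, it would have to change by about 20% within them to move that band by 10%. Nothing here suggests effects that large, or enough cell loss to distort the actin normalisation, so I wouldn't adjust the prediction.

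I also consider whether sharing one antibody could blur the readings. GSK3α runs at about 51 kDa and β at about 47 kDa, which an ordinary, adequately run gel separates from each other and from actin at 42 kDa. The antibody may bind the two forms unequally, but that factor cancels when each band is compared with the same band in controls within the linear range.

So I expect the actin-normalised upper band, GSK3α, to read about 50% of control, and the lower band, GSK3β, about 100%. The remaining α signal comes from untargeted cells and is what complete deletion in the targeted neurons should look like.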